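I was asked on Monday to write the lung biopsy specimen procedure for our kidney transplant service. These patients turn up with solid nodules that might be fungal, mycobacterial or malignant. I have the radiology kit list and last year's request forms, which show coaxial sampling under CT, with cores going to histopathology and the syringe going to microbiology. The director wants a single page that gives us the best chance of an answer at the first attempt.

What happens when the cores miss a tumor? At present, any malignant cells in the syringe end up in an incubator. I need some of them on a slide, which means a cell block.

My hesitation is that blocks are less sensitive than cores. But they miss partly different patients, so adding one could roughly halve our missed cancers. Could I reserve it for poor cores? No, because an intact core can be all reactive tissue.

So I will specify two or three cores in 10% formalin, with organism stains. Next comes a 10 mL syringe directly on the introducer, with aspiration before withdrawal, including after failed coring in stable patients. That avoids another puncture. Sterile, unfixed portions go for fungal/mycobacterial culture, tuberculosis PCR and, if indicated, anaerobic culture. The rest goes into formalin for paffin embedding. I must ask both laboratories for their minimum volumes.

Cancer in either specimen will count, and growing a fungus will not close a suspicious case.

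The evidence is only retrospective and may not transfer to our patients. I will audit block-only cancers as a share of all confirmed cancers, allowing about two years of follow-up.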